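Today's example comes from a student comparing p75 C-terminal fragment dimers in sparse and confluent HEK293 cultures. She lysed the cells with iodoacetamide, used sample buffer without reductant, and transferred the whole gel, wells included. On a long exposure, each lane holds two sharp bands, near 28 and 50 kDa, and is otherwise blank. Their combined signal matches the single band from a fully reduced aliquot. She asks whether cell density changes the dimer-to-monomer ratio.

Before we let her draw any boxes, we should ask whether those bands account for the protein. With this fragment they sometimes do not. In the absence of reductant it can spread up the lane and leave little monomer, probably because it is caught in aggregates. When you see that, you try sample buffer with 1% β-mercaptoethanol, which can clean up the lane and still leave the Cys257 link intact.

Now look at what she has. Her lanes are empty right up to the wells, and full reduction brings back no extra signal. She has no hidden material to recover, so adding reductant would only put some dimer at risk.

She should therefore keep her buffer and quantify in the ordinary way. She chooses an unsaturated exposure, subtracts local background, and divides the upper band by the lower one. She repeats this on independent cultures prepared alike, with a C257A mutant to confirm the upper band's identity. Then she reports the comparison between densities, stating that the buffer contained no reductant.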